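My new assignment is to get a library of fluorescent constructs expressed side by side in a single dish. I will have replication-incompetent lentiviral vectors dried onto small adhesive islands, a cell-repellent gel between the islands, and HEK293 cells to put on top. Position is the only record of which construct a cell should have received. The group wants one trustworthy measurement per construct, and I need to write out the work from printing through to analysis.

Since position stands for identity, my chief task is to keep things where they land. Ordinarily I would wash a coated surface before plating and wash again to clear unattached cells. On these arrays, either wash can increase cross-contamination. The vector seems to stay largely put until cells settle on it, while a rinse may drag it, or weakly anchored cells carrying it, to other islands. I am leaving both out.

Before printing, I need controls in the layout. I will include two islands per construct, some islands with no vector, and neighbours that differ in colour or subcellular location. The finished dishes will wait on ice and get cells the same day, because freezing would cost me much of the transduction.

Then comes the part that counts. I will add cells gently, in complete medium, straight onto the dried array at around 40% confluence. The dish gets 30 motionless minutes at room temperature, followed by a smooth move to 37 °C and 5% CO₂ with nothing aspirated or replaced. I can rely on the gel to stop growth between islands.

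I will book the microscope for two or three days later, since by the fourth day the cells form mounds that detach readily. Changing medium or perfusing at imaging is fine.

My contamination estimate will be the number of fluorescent cells on the no-vector islands over the total number there. For sensors, I will also check that an island's cells respond together, and down-weight pixels with discordant time courses before averaging, as a few cells will wander anyway. High contamination should send me to liquid handling and overgrowth first.

This is only a default, with slender evidence and an unproven explanation. If our cells, buffer or surface change, I will compare rinsed and unrinsed dishes printed together, and keep a rinse only if it wins.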